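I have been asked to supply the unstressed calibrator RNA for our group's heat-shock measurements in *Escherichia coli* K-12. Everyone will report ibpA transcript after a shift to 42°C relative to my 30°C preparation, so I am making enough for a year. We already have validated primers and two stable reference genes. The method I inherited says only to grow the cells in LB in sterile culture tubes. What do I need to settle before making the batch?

I should grow the calibrator in glass, starters included, and check our disposable tubes against it before committing. In *Rhodococcus equi*, some plastics lift vapA transcript by tens of times at a temperature that normally keeps it low. That evidence is narrow and establishes nothing about ibpA. Still, setting the incubator correctly does not prove that my baseline is low, and a raised calibrator would shrink everyone's fold changes.

I'll split three independent starters between glass and each plastic lot at 30°C, keeping volume, shaking and harvest phase alike. Heat-shocked glass cultures will show the available range. I'll check pH and stabilize the RNA straight away.

For each gene, Q is its measured amplification factor raised to the power (30°C glass Cq − sample Cq). I'll divide ibpA's Q by the geometric mean Q of our reference genes.

If a lot matches glass within replicate variation, the group can use it, and I'll log its number. New lots will need their own check, because a shared catalog number does not guarantee the same behavior.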